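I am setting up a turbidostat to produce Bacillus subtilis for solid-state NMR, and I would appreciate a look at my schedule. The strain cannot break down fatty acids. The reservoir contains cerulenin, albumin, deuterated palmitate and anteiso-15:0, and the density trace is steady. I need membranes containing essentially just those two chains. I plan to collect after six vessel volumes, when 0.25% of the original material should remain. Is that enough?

Your 0.25% comes from e^(-6), the washout of something that is never produced inside the vessel. Your cells still have their fatty acid synthase, so that figure requires an immediate, perfect block. A steady density cannot establish this.

In batch culture, allow roughly 22–35 doublings for adaptation and loss of native chains, whereas your schedule gives about nine. Multiplying doublings by 0.693 suggests preparing 15–24 vessel volumes. Support for that range is slim, and it may not carry over to continuous culture, so sample to find your endpoint.

Withdraw cells every three volumes, which is about one 1:20 passage. Convert their fatty acids to methyl esters and follow the iso-branched and anteiso-17:0 peaks by GC/MS. Collect only when these fall below what your NMR experiment tolerates.

Titrate the cerulenin batch and renew the reservoir with fresh drug regularly. At each sampling, put washed cells into inhibitor medium without fatty acids. If they grow, or the native peaks stop falling, revisit the inhibitor. Finally, analyze the collected cells, since their chain ratio can differ from the reservoir's.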